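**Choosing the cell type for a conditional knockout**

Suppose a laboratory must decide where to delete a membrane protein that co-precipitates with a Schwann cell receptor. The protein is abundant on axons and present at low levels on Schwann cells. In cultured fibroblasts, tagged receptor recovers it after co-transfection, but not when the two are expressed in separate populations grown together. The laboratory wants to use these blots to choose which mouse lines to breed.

Most people would delete the protein in Schwann cells alone, reasoning that the blots exclude an axonal contribution. Yet the same blots would arise if the receptor needed a copy in its own membrane before it could capture one from an axon. Separating the proteins would have removed an ingredient that real Schwann cells possess.

Before breeding, make two versions of the partner with different cytoplasmic tags, such as Myc and V5. Express receptor and Myc-partner in one population and V5-partner in another. Culture them together, with the original arrangement alongside, then precipitate the receptor. Measure V5 relative to recovered receptor, because only V5 must have come from another cell. Require a clean no-receptor control and a signal above both empty-vector neighbours and lysates pooled after separate growth.

If V5 is recovered, the axonal supply remains a candidate, and a neuronal deletion belongs in the plan. If both arrangements are negative, association across cells remains undetected, and starting with Schwann cells is better justified. This dependence has little published support so far, and even a positive blot cannot establish that the nerve needs the complex.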